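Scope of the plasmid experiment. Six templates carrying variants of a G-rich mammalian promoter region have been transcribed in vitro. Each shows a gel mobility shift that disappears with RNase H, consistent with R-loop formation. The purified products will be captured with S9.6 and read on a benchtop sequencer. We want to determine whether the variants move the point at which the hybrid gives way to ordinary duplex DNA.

Junctions will be exposed with mung bean nuclease, because capture requires an enzyme that clears the displaced strand and cuts the boundary without destroying the hybrid. Restriction digestion would only return the plasmid's cut sites. S1, the familiar reagent for single-stranded DNA, can yield false junction positions even within minutes and gives less trustworthy strand-specific profiles.

Calibration comes first, as fine positional accuracy has little validation. We will treat 10 ng of a synthetic half R-loop with 20 U of mung bean nuclease for ten minutes at 37 °C, capture it, and require reads to begin at the designed junction.

For plasmids, the starting condition is 5 U in 100 µl at 37 °C overnight. Since that dose was set for genomic DNA, we will test amounts on either side and retain one giving crisp edges with good recovery. Digests will be phenol-chloroform extracted, sonicated to approximately 250 bp, immunoprecipitated and converted into single-stranded libraries alongside RNase H controls. We will count read starts by position and strand, then compare the dominant pileups among variants.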